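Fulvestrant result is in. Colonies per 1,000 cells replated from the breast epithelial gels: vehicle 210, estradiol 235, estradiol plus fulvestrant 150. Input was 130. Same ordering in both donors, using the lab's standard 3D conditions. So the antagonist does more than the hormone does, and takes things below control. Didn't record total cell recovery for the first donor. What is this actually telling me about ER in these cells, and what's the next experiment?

Most likely ER is already active in your vehicle cultures, leaving estradiol little to add. Phenol red or estrogens in serum or Matrigel are the first suspects, followed by ligand-independent activation through EGF or insulin. Fulvestrant toxicity is also possible, and two donors make this provisional.

Next, run vehicle, 1 nM estradiol, 100 nM fulvestrant and both, in standard medium and in phenol red-free medium with stripped or no serum. Measure PGR, GREB1, H19 and ESR1 at 24 hours, since PGR alone can miss a response.

If your gels contain fibroblast feeders, these can raise luminal progenitor frequency themselves and mask estradiol. Results vary between labs, so compare with and without them, seeding densely (50,000 progenitors per well, 96-well plate).

A lower baseline in stripped medium, restored by estradiol, indicates background estrogen. If fulvestrant alone still suppresses colonies and transcripts, reduce EGF and insulin. Check toxicity with viability and rescue by excess estradiol.

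Record recovery from every gel and calculate total colony-forming cells, using at least three donors. Your first donor supports only a change in frequency, which needn't mean expansion.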